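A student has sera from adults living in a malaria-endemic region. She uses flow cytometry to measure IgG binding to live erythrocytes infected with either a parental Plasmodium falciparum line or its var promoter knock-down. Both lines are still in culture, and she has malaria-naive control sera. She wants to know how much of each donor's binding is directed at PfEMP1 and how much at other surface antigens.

**Question 1. Can she assign all binding to the knock-down to other antigens?**

No. The knock-down appears to keep some surface PfEMP1, which may account for about half of its signal. Using it untreated could double the apparent share of other antigens and understate PfEMP1 by 10–20 percentage points. A better baseline is a matched knockout of the trafficking protein SBP1 or, failing that, a mildly trypsinized knock-down.

**Question 2. What should she do with the lines she has?**

She should use 10 µg/mL trypsin, which generally cleaves PfEMP1. RIFINs reportedly survive this dose but are cleaved at 1 mg/mL.

1. Divide stage-matched pigmented trophozoites of each line into two aliquots.
2. Incubate for 15 minutes at 37 °C in PBS with or without 10 µg/mL TPCK-treated trypsin. Add trypsin inhibitor and wash.
3. Stain all four preparations in parallel with each serum at 1:10, including naive controls.
4. Subtract the geometric mean fluorescence of uninfected cells from that of infected cells.
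5. Keep sera whose mock parental signal exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean.

With P for mock parental, K for mock knock-down and T for trypsinized knock-down, **the PfEMP1 fraction is (P − T)/P and the remainder is T/P**. She should also report (P − K)/P as a conservative estimate. The gap, (K − T)/P, estimates binding to leftover PfEMP1.

**Question 3. How can she check the answer?**

Leftover PfEMP1 is inferred, and the supporting evidence is thin. She should test 0, 5 and 10 µg/mL with a few reactive sera, looking for both lines to settle at a similar floor. If K equals T, no correction is needed. A Western blot should confirm that RIFIN and STEVOR survive, with high-dose trypsin as a cleavage control and an intracellular protein showing that cells stayed intact. The correction fails for resistant PfEMP1, including some VAR2CSA types, and overstates PfEMP1 if other antigens are also removed.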